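A weak T cell response in a human liver sample may be mistaken for biology when it reflects the analysis. Cytometrists exclude CD14-positive cells to remove monocytes, but some of the liver's strongest cytokine-producing T cells also display CD14, probably acquired from myeloid cells.

Skin lesions in OX40-Cre mice invite another misreading. The line is used to delete genes in T cells, yet it also acts in epidermis, which can itself cause the disease. Both errors come from assuming that a marker stays exclusive in a different tissue.

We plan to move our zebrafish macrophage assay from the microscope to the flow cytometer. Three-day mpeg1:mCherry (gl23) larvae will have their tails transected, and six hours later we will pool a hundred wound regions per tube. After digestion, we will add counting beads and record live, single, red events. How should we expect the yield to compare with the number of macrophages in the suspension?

A gate built on one marker collects every lineage expressing it. Like the liver T cells and the epidermis, wound neutrophils can carry a label assigned to something else. The yield will probably be too high, and shifts in neutrophil numbers could be reported as macrophage effects.

By imaging, gl23 labels some neutrophils, which make up about 14% of labelled cells at such wounds when paired with mpx:GFP (i114), versus about 2% with reversed colours. The cytometric fraction needs measuring, and an ordinary cytometer cannot distinguish green cytoplasm from swallowed green debris.

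1. Use larvae carrying both gl23 and i114.
2. Set compensation and gates with single-transgenic siblings.
3. Count red-only events as macrophages, recording double-positives separately.
4. Sort and image some double-positives, assigning evenly filled cells to neutrophils and red cells with green inclusions to macrophages.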